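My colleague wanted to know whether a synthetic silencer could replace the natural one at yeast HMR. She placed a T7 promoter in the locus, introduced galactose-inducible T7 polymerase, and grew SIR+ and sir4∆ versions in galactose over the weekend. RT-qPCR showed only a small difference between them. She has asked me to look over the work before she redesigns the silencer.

The redesign is premature, because a weekend of polymerase exposure makes even natural HMR leaky. Protection of a hundredfold or more can look like two- or threefold. She should restart from frozen stocks, avoid galactose even on plates, and grow both strains in 2% raffinose. She should then add 2% galactose and sample at 0, 0.5, 1, 2, 4 and 8 hours. The silencer should be judged by normalized sir4∆ signal divided by normalized SIR+ signal at about two hours, provided her time course shows strong sir4∆ induction by then.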